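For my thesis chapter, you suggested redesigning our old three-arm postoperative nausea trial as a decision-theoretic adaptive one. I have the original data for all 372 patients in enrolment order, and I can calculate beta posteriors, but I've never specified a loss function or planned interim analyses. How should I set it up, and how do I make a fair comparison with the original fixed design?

I'd start with a simple loss: one unit per patient enrolled, plus a penalty K for a wrong final recommendation. Define "wrong" using a worthwhile difference, say ten percentage points in nausea. K is how many enrolments you'd pay to avoid that mistake, so try 500, 2,000 and 10,000. If some mistakes matter more, scale it by the excess nausea caused.

Use Beta(1,1) priors and review after every 62 patients, capped at 372. At each look, simulate the next batch from the posterior predictive distribution, and continue only if the expected fall in decision loss exceeds its cost. This can stop too early, so also evaluate continuing to 372. Keep allocation equal initially, and add arm dropping later, retaining any control.

For a fair comparison, simulate both designs 10,000 times each under equal rates, the original planning assumptions, a smaller effect and two equally good arms. Calibrate them to the same type I error, then compare power, correct selection, mean sample size and bias. Dropping arms by expected loss can raise that error even with all 372 enrolled, probably by freezing a lucky early estimate. So when you add dropping, simulate with the total fixed, enlarge the first stage until the error meets your target, and only then tune K for early stopping. Include a conventional group sequential design to show what simple early stopping achieves.

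Finally, replay the real data in enrolment order, using only outcomes available at each look and stopping if an arm runs out of patients. Fix your settings beforehand, and present this as an illustration, since it is one realisation whose result you already know.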